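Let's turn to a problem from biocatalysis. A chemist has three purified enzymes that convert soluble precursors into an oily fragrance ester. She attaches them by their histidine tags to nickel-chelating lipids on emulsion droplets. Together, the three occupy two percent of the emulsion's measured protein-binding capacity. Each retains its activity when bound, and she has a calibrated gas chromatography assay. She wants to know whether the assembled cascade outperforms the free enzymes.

Some of you will hesitate at putting three enzymes on one droplet. In a yeast cell, you would have a reason. Anchored proteins there appear to compete for limited surface, and anchoring several can give much less product than anchoring the best one. You would begin with single anchors, taking the enzyme with the most hydrophobic substrate first. Findings vary between labs, so you would check each combination against your best single fusion.

But look at her loading. All three enzymes together take up two percent of the measured capacity. There is ample room, and binding one will not push another off. She can attach all three and run the straightforward comparison. Here is how it goes.

First, she prepares two emulsions with the same oil content and droplet size, one with the binding lipid and one without. The control needs oil too, because droplets can change a reaction simply by soaking up its product.

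Second, she adds the same enzyme mixture to both. She mixes the enzymes beforehand so that the droplets encounter all three at once.

Third, she separates the droplets from a small sample of each and runs a gel, confirming that the proteins are bound in one preparation and free in the other.

Fourth, she starts both reactions with equal precursor and cofactor concentrations, at the same pH and temperature. She includes a blank without enzyme.

Fifth, she samples at several times and extracts each whole sample with an internal standard, since much of the ester will be in the oil.

Finally, she repeats this with independently made emulsions and compares initial rates and final yields. If the assembled cascade is reliably better, she uses it. Nothing in this setup calls for screening the enzymes one at a time to save surface.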